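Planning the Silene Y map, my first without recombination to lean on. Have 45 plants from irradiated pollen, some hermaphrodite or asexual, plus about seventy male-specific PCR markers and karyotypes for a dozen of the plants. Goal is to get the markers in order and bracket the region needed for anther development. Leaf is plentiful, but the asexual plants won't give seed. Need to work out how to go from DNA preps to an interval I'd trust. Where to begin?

Begin with a reliable presence and absence matrix. Shared deletions will give you the order, so the main danger is a failed PCR posing as a deletion.

1. Secure the plants. Freeze several leaf aliquots at minus 80°C and root cuttings, especially from the asexuals, since you can't recover them from seed.

2. Phenotype about ten flowers per plant on two dates, blind to genotype. Separate early anther arrest from later pollen sterility, which involve different Y regions.

3. Extract two independent CTAB preps per plant from about 100 mg of young leaf, and dilute to 10 to 20 ng/µL.

4. Test every marker on the pollen donor, unirradiated male relatives and several females. Keep those that are cleanly male-specific, and track donors separately, since Y polymorphism can mimic deletion.

5. Score the panel with an autosomal control in each reaction and male, female and water controls on each plate. That's about 3,150 reactions before repeats. Confirm every absence on the second prep, and leave doubtful calls as missing.

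6. Merge markers with identical patterns into bins, then order the bins to minimize breaks, using radiation hybrid software such as CarthaGene. Allow multiple deletions per plant, and bootstrap over plants to see which parts of the order hold.

7. Use the karyotypes to anchor bins to arms and flag translocations. Hermaphrodites should share losses around the gynoecium suppressor, giving you another landmark.

8. Look for bins missing in the asexuals but retained in plants with anthers. The nearest retained markers in the most informative asexuals bracket your interval. I'd trust it when each boundary has two independent deletions behind it and survives dropping any one plant.

If this is Silene latifolia, align your markers to the published Y assembly to check the order and design more near the boundaries. If an asexual shows no deletion, or the order remains ambiguous, sequence the key plants and donor at roughly 10× and compare depth over unique Y sequence. More markers help only while breakpoints remain unresolved, and after that you need more mutants.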